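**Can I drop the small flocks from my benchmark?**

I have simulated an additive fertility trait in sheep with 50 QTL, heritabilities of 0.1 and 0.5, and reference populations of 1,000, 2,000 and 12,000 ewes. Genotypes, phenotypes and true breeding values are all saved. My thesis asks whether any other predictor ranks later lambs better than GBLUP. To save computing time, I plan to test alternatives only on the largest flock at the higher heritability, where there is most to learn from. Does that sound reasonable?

**Best answer:** Run a tuned random forest against GBLUP in the flocks of 1,000 and 2,000 at heritability 0.1. You are about to discard the settings most favourable to it. With 50 QTL, a few loci usually supply much of the variance. Trees can home in on those regions even under pure additivity, while GBLUP's equal marker variances make little use of them.

Next, add nested sets of 100 and 5,000 QTL, crossed with your existing settings. QTL number largely decides the winner, because adding loci erodes forest accuracy and hardly affects GBLUP. Expect a small win at 50 and none at the higher counts, although that boundary comes from one design and could move with your marker panel.

Reserve a replicate for tuning and give both models the same 20 others. Measure accuracy as the correlation between predicted and true values in the lambs, then report forest minus GBLUP, with a standard error, for each scenario. Check the slope of true on predicted values too, since forests compress their predictions.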